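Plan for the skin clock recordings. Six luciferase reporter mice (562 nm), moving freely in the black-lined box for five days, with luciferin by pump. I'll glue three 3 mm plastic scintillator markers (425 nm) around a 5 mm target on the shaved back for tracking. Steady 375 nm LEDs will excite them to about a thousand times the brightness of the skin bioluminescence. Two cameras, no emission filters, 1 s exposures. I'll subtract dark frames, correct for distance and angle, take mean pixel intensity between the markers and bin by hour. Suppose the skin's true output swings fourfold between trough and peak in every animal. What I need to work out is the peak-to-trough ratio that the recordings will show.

Let's put the skin at 1 unit at trough and 4 at peak, averaging 2.5. The markers then shine steadily at about 2,500 units, millimetres from our target. Without filters, the cameras count 425 nm and 562 nm photons together.

How much marker light reaches the target pixels? Lens flare, scattering through skin and movement during a one-second exposure all carry it there. With a steady background B, we record (4 + B)/(1 + B). A rough 1% spill gives B = 25 and a ratio of 1.12. Even 0.1% gives only 1.9. To retain a ratio of 3, we need spill below 0.02%, which is implausible in this geometry.

The LEDs also illuminate the target itself. Skin and fur fluoresce under 375 nm light, and reflected excitation may reach the sensor, adding background that could exceed the marker spill. Black lining cannot stop light coming from the mouse, and dark frames remove only the camera's own signal. Geometric correction rescales the background along with the signal, while hourly binning just averages it.

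So we should expect a ratio near 1, roughly 1.0 to 1.2, and any remaining rhythm could reflect activity and posture. To recover the fourfold swing, we should alternate tracking frames with bioluminescence frames taken with the LEDs off, since plastic scintillator emission decays in nanoseconds. A filter passing 562 nm would help, but would still admit some skin fluorescence. A mouse carrying markers but given no luciferin will show what background remains.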